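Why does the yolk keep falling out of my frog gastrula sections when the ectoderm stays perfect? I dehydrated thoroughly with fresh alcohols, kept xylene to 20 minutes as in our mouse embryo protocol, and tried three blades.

Most likely 20 minutes in xylene is too short. Despite xylene's reputation for making tissue brittle, yolky Xenopus gastrulae tend to cut better after clearing overnight. Packed yolk probably exchanges solvents slowly, so leftover alcohol keeps wax out while the thin ectoderm infiltrates well. After three blades you can stop blaming the edge.

For the next batch, give an hour each in absolute ethanol and absolute isopropanol, 12 to 16 hours in xylene at room temperature, then an hour in wax at 65 °C. The best time isn't established, so split some spare siblings, vary only the clearing and count intact sections.

For existing blocks, watch where the yolk is lost, and look at the block face:

1. If the centre is soft, chalky white or sunken, or drops out, wax probably hasn't penetrated. Melt the block, remove the wax in two 15 minute xylene changes and leave in fresh xylene overnight. Give three 20 minute wax changes, under gentle vacuum if available, and embed again.
2. If it crumbles as you cut and the face is hard or gritty, it may be brittle. Soak the faced block in water or on wet ice for 30 minutes, longer if needed, then cut slowly at 8 to 10 µm. Resoak when crumbling returns. This costs no embryos, so try it before melting. If brittleness persists with longer clearing, limit absolute ethanol to three 10 to 15 minute changes and keep the wax at or below 60 °C.
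3. If the ribbon is intact but yolk disappears on the bath or during staining, it is an adhesion problem. Float briefly at about 40 °C, use charged or gelatin-coated slides, drain well and dry overnight at 37 °C. Rinse gently.

Also make sure the centre is properly fixed, for example in MEMFA for at least an hour or overnight in 4% formaldehyde at 4 °C, after removing the jelly. Bouin's often gives better cutting if you only need morphology. If longer clearing doesn't help, run embryos from 95% ethanol through butanol into wax, replacing absolute ethanol and xylene, as it leaves yolk softer. If you need thin, intact sections and wax still fails, embed in glycol methacrylate, such as JB-4, which holds yolk very well.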